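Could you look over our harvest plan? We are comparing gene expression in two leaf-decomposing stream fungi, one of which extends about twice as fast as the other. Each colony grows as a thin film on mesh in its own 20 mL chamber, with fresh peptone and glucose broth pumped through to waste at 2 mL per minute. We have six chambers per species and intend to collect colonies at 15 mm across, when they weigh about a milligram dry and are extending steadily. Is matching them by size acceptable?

Yes, matching by size is reasonable here. Size becomes misleading in batch culture, where a mat draws down a fixed supply of amino acids and can keep gaining mass after they are gone. Such cultures have to be staged by what remains in the spent broth. Your pump delivers a full chamber volume of fresh medium every ten minutes to a tiny, thin colony, so that progressive exhaustion will not occur. You can go ahead as planned.

1. Feed both species from the same medium batch, at the same temperature and flow rate.
2. Randomize chamber positions, and start the slower fungus earlier so that harvests fall close together.
3. Collect each colony at 15 mm, at a consistent time of day, and freeze it immediately.
4. Extract RNA with a kit suited to small samples, including both species in every extraction and library batch.
5. Compare one-to-one orthologs, allowing for transcript length and treating each chamber as one biological replicate.

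Give the flow rate, harvest diameter, and colony ages in your methods.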